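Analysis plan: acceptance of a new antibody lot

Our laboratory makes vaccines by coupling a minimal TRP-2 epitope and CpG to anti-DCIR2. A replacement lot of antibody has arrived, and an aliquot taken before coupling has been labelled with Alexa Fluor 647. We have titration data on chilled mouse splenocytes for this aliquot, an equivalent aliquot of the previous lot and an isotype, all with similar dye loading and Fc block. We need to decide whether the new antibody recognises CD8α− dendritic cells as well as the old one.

A routine lot comparison is appropriate. Staining becomes harder to interpret once an antibody bears a minimal epitope or a phosphorothioate oligonucleotide, since either may bind dendritic cells independently and produce fluorescence that receptor blockade leaves behind. These aliquots were drawn before coupling and contain neither. The dye-labelled isotype is therefore a suitable control, and peptide or oligonucleotide competitors would add no information.

We will gate live, single conventional dendritic cells and divide them by CD8α expression. At every concentration, we will subtract the isotype median from the antibody median within each subset. We will then fit a saturation curve to the CD8α− values for each lot and compare the plateaus and half-maximal concentrations. CD8α+ cells will serve as the internal negative population.

The new lot will be accepted if both curve parameters fall within our established run-to-run variation and the negative population stays close to background. The acceptance record will state that it covers the starting antibody, which is the material that was measured.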